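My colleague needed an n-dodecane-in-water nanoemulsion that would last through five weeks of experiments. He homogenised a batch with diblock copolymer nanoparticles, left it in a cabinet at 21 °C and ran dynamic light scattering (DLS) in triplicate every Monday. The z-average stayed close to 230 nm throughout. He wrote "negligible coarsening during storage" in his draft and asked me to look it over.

I would hold back that claim. Dodecane dissolves in water enough to undergo Ostwald ripening, and in emulsions like this the z-average can sit still for weeks while the size distribution spreads. Close triplicates establish only that the reading is repeatable. His batch may be fine, but these numbers cannot show it.

He should first reopen the files and compare the earliest and latest polydispersities, since a clear increase would indicate broadening.

He should then follow a new batch weekly by analytical centrifugation, which resolves distributions better because it sorts droplets before detecting them. Reasonable starting conditions are 1% v/v droplets in 2 mm cells, with speeds stepped from 500 to 4000 rpm. I would want the volume-weighted cumulative curves on one plot, with each mean and standard deviation and a note of any coarse tail or second population. Width deserves the closest attention, because it may show ageing more clearly than the mean.

If those changes all fall within replicate scatter, his sentence can stand. Until then, the draft should describe the extent of coarsening as undetermined.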